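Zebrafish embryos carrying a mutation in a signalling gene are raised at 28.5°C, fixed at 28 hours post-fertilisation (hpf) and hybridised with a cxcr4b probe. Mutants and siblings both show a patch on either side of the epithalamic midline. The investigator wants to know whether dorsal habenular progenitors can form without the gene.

A probe reports every cell that expresses its target, so in this region:

observed cxcr4b = pineal projection neuron signal + habenular signal.

At 28 hpf, the pineal term already makes two patches, while the habenular term is zero or a few left-sided cells. Removing the habenular term therefore barely changes the picture, and a mutant with no progenitors can look normal.

It follows that the second term must be allowed to grow. Fix at about 36 hpf, later if development is delayed, and require essentially all stage-matched siblings to be positive. This also checks the timing, which rests on limited evidence.

Next, remove the first term. Take dorsal confocal sections of fluorescent cxcr4b with HuC/D and a nuclear stain, outline the pineal by anatomy, and score each flanking habenula. Confirm with brn3a at 48 hpf, excluding the tectum.

Finally, a zero means something only if staining worked. If retinal cxcr4b, tectal brn3a and pineal HuC/D persist, losing both habenular markers supports an early progenitor defect. Separating failed specification from delay or death takes further assays.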